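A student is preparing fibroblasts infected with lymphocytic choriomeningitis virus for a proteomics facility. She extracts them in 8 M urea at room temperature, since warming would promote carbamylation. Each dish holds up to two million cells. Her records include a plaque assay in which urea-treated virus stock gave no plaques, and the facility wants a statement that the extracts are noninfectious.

She should test the urea buffer on infected fibroblasts before signing anything.

**1. Why is her plaque assay insufficient?**

It describes free virus. Infectivity in cells can outlast strong denaturants: hantavirus-infected monolayers can withstand unheated 1% SDS or 8 M urea, while gentle 0.5% NP-40 can leave nothing detectable. That evidence is narrow and does not establish which reagent works for her arenavirus.

**2. What experiment should she run?**

She should treat replicate dishes of two million infected cells with her smallest buffer volume, then remove the urea by two rounds of dilution and 100-kDa ultrafiltration. The retained material goes onto fresh cells for at least 7–9 days, preferably with further passages, followed by an immunostained plaque assay of the supernatant. Identically processed saline-treated infected cells must yield virus, as must processed uninfected extract spiked with a little virus.

**3. What would one weakly positive replicate mean?**

The treatment would fail. Survivors multiply in culture, so the final titre cannot reveal the fraction killed. Shipping requires uniformly negative replicates and biosafety approval.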